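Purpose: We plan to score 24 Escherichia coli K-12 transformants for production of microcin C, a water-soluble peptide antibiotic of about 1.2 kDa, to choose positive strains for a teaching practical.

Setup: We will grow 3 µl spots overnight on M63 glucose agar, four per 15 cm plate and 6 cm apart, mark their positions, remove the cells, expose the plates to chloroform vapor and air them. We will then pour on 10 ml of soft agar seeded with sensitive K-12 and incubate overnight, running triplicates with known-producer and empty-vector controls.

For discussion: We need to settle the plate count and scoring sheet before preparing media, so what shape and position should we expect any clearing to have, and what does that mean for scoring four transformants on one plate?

Microcin C is small and water-soluble, so during overnight growth it should spread outward and downward from each producing spot. Removing the cells leaves that reservoir in the agar, from which it will diffuse up into the overlay. We therefore expect a roughly circular clearing centered on each mark, covering the old footprint and fading toward its edge. It should be a filled disc, since no colony remains in the middle.

Chloroform could release material from any remaining cells as it kills them, but we will have removed most of them, and the empty-vector control will reveal any resulting inhibition. The same control covers a thin lawn caused by local glucose depletion or acid production. Residual solvent could harm the indicator, but airing deals with that, and we would not expect the vapor to move or inactivate the peptide. M63 also suits the assay, because it lacks the peptides in rich media that can compete with microcin uptake.

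The remaining question is whether one zone could be mistaken for its neighbor. In a centered square with 6 cm sides, each spot lies about 4.2 cm from the middle of the plate and roughly 3 cm from the wall. Two equal zones would have to reach 6 cm in diameter to touch. Over a day or two, a molecule this size should diffuse on the order of a centimeter, so even a strong producer is unlikely to clear that far, much less reach the next mark. Exact diameters will depend on production and indicator sensitivity, but we can be quite confident of assigning each zone to its source.

We should go ahead with four spots per plate. The 24 transformants in triplicate need 18 plates, and one control plate per replicate brings us to 21, with 210 ml of soft agar. Our sheet needs strain, replicate, plate, position, presence of a centered clearing and its diameter, and we will choose strains that clear in all three replicates when the empty vector does not.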